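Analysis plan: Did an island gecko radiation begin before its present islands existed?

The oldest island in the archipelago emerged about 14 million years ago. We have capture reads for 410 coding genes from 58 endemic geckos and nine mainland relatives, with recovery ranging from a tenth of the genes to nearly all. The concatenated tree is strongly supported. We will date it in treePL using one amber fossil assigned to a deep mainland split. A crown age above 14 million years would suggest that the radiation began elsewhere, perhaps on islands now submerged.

Rationale. Our conclusion depends on which side of 14 million years the crown falls. Its age is approximately the calibration age multiplied by the ratio of crown depth to calibrated node depth, both in substitutions per site. Handling distant relatives or incomplete specimens differently can alter that ratio by tens of percent while preserving the backbone. Bootstrap replicates all inherit the same handling, so their interval could exclude 14 for reasons unrelated to gecko history.

Primary analysis. We will align the same genes and specimens with MAFFT and with the codon-aware program MACSE. From each alignment we will build matrices requiring 15%, 50% and 80% of genes per specimen, adjusting the cutoffs if needed to retain the taxa defining the crown and fossil nodes. Every matrix will receive new branch lengths, its own smoothing cross-validation and its own dated bootstraps. The calibration will stay constant. Mitochondrial bycatch will be dated apart and interpreted cautiously if recovery is patchy.

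Diagnosis. Non-overlapping intervals will prompt a comparison of depth ratios and an inspection of mainland sequence alignments and long terminal branches. We will then alter processing steps singly and rerun on the specimens common to the conflicting matrices, to distinguish processing from sampling.

Further assumptions. We will select a preferred matrix on alignment quality and completeness, without regard to its age. That matrix and those giving the youngest and oldest crowns will be rerun with alternative fossil ages and clock models.

Decision rule. All estimates and intervals will be tabulated. The headline result will be the sensitivity range across defensible analyses, which is not a 95% interval. We will conclude that the radiation predates the islands only if that whole range exceeds 14 million years. If it spans that date, we will report the question as unresolved. There is too little evidence to predict the size or direction of any shift in geckos beforehand.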